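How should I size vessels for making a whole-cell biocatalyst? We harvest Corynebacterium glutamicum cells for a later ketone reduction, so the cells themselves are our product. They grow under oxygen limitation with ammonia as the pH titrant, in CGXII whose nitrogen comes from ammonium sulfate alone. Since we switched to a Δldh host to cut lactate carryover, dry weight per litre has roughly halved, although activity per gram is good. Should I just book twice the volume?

Doubling the volume would treat that loss as permanent when it may depend on your medium. Your CGXII lacks urea, which can return Δldh growth to roughly the parental level. Before accepting a redox limit, run both hosts in replicate with and without 5 g/L filter-sterilised urea. Keep the ammonium sulfate, match oxygen supply, and have acid available. This is untested for your application, so measure activity as well as dry weight. Retain the mutant on its activity per gram, then size the vessels from activity per litre in the better medium.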